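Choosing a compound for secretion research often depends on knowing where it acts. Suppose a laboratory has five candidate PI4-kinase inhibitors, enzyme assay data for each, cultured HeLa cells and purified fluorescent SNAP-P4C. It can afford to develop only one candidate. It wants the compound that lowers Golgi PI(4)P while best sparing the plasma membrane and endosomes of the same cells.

Ranking selectivity this way requires all three readings from each cell. Separate digitonin and saponin preparations, inherited from antibody staining, break that pairing and are unnecessary for SNAP-P4C.

Cells are fixed in warm 4% paraformaldehyde/0.2% glutaraldehyde and quenched. They then receive 500 nM probe with 0.5% saponin and 5% BSA on ice for 45–60 minutes, followed by cold washing and post-fixation. Each marker-defined, background-subtracted signal is divided by its vehicle value, and the preferred compound lowers mainly the Golgi reading. Because quantitative validation is limited, PI4KIIIβ-IN-10 and GSK-A1 should serve as Golgi and surface references.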